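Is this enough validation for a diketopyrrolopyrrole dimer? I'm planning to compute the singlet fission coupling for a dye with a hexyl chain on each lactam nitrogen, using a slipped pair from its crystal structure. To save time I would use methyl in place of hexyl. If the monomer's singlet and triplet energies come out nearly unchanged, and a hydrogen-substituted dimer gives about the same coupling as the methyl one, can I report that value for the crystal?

Neither of your dimers contains the hexyl chains, so their agreement can't tell you what those chains contribute. Both of your tests miss a real error in phenylethyl perylenediimide dimers slipped about 3.2 Å lengthwise and 0.4 Å sideways. There, hydrogen and methyl caps preserve the excitation energies and agree with each other, yet both give a computed coupling about 40% too small.

Whether diketopyrrolopyrroles behave that way is unsettled. If yours does, you would understate the coupling while passing both tests.

Build your most important pair twice, once with methyl and once with complete hexyl chains. Keep the slips and spacing identical, and prepare the monomers as you will for the final runs. Compute both couplings at the same affordable level. If they match to the accuracy you need, keep methyl for that packing. Otherwise, try ethyl first, oriented as in the crystal, and add carbons until you get agreement. Report the value from the shortest model that reproduces the hexyl result.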